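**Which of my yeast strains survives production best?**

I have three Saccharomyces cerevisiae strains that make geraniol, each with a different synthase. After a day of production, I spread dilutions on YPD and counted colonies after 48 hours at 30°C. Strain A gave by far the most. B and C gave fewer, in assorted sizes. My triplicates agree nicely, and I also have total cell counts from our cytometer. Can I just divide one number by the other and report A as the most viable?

**Best answer**

Keep those plates, because B and C may still be producing colonies. Cells stressed by their own product can take days to resume growth, and the wait can differ between nearly identical strains. Your 48-hour number is the eventual count multiplied by the share already visible, so a slow strain could look worst while surviving best. Triplicates all miss the late colonies, which is why their agreement cannot settle this.

1. Keep every dilution, including the almost empty plates. If you have discarded them, plate fresh independent cultures on YPD at the same culture age. Include a strain with inactive synthase and some uninoculated plates.
2. Dot each colony on the base of the dish and record this count as provisional.
3. Hold the plates at room temperature, protected from drying, and dot new colonies every day. Allow at least five days.
4. Finish only when every strain has gone two days running without a new colony. This matters more than reaching any particular day.
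5. Choose plates that end with about 30–300 colonies. Calculate CFU/mL = colonies / (mL spread × dilution), entering a thousandfold dilution as 0.001.
6. Divide by the cytometer's cells/mL. Rank the strains on this culturable fraction, and list the days each needed separately.

The uninoculated plates should stay clean, and the control should approach one CFU per counted cell. Also divide each 48-hour count by its final count. Your original comparison was fair only if those ratios are similar.

The five-day guide rests on limited evidence from bacteria, so your yeast may need more or less time. Your daily tallies will tell you, and you should repeat them whenever the construct or culture age changes. A membrane dye is no shortcut, since a cell can exclude dye and never form a colony.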